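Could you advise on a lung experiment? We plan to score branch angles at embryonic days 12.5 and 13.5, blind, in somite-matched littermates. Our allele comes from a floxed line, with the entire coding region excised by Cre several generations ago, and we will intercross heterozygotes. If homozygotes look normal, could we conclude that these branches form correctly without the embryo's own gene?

Developmental delay can confuse such comparisons, but your somite matching covers that.

A normal knockout does raise the question of whether any cells escaped and carried on the work. That can happen when Cre must act separately in each cell. It is probably why early Shh-Cre can miss a Wnt5a branching defect seen with later Sox9-Cre. Reports are mixed, so conditional mutants need their deletion checked before anyone claims dispensability.

Your homozygotes, however, inherit the deletion from both parents. No cell begins with a working copy, so none can retain one, and another driver would add nothing. Genotype and score as planned. If angles match controls with adequate precision, conclude that the gene is dispensable for those angles at those stages.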